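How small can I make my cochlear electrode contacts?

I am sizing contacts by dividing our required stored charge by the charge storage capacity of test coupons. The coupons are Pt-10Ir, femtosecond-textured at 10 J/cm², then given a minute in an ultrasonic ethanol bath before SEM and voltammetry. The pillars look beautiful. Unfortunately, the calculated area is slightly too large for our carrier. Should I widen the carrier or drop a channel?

Recheck the capacity before redesigning. That bath can remove 5–10 µm chunks of pillar while leaving beautiful images, so your capacity may be needlessly low and your calculated area too large.

Make fresh coupons and clean them with a CO₂-snow jet angled about 30° to the stage. Compare identical sites before and afterward, using just enough spray to remove the nanoparticles. Snow still chips off up to 2–4 µm, but offers similar stability and usually more capacity. Confirm stability by cycling, recalculate ∫|I|dt over one cycle per geometric area, and size your contacts from that. Clean production contacts the same way.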